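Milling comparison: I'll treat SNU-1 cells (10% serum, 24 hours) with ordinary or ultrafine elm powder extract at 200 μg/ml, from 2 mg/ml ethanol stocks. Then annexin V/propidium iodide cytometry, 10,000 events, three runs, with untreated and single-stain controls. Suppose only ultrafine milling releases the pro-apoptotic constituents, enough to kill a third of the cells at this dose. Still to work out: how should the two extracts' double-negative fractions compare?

The expected difference depends on the cells tolerating everything else that arrives with the extract, so the solvent needs checking first. Reaching 200 μg/ml from a 2 mg/ml stock is a tenfold dilution. With stocks in neat ethanol, both treated cultures will contain 10% ethanol by volume, about 1.7 M.

To obscure the comparison, the solvent would have to kill most of the cells on which the ultrafine extract could act. Cultured cells generally tolerate roughly 0.1–0.5% ethanol, while a few percent for a day is often toxic. At 10%, membrane damage and protein stress should kill most or nearly all SNU-1 cells. Serum will offer little protection, and evaporation will be too slow to prevent the early injury.

The planned controls would not identify the cause. Untreated cells receive no ethanol, and single stains only set compensation and gates, so both extracts would appear strongly cytotoxic. Collecting 10,000 events would also conceal how many cells had disintegrated and dropped out of the gate.

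The two double-negative fractions should therefore both be very low, probably near zero, with little interpretable difference and most remaining cells positive for both annexin V and propidium iodide. To reveal the milling effect, the stocks should be concentrated to 40–100 mg/ml, if solubility permits, giving 0.5–0.2% ethanol, and a matched vehicle control should be added. Only then would the supposed biology put the ultrafine fraction at about two thirds of the ordinary one, for example roughly 63% against 95%.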